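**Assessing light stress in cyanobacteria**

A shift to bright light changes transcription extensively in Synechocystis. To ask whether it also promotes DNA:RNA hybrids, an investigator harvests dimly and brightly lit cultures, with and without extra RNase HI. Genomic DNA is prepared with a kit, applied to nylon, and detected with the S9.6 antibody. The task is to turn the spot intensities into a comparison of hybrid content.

S9.6 signal can come from both hybrids and double-stranded RNA that escapes RNase A. In E. coli, this RNA can track R-loop formation and decrease with RNase HI overproduction, so genetic rescue cannot distinguish the two. Its contribution in cyanobacteria must be tested directly.

Divide each extract equally. Incubate both portions with RNase III to destroy RNA duplexes, supplying RNase H to just one. Repurify and probe them together. The doubly treated spot should nearly vanish. Deduct its intensity from that of its companion, and compare cultures using only this difference.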